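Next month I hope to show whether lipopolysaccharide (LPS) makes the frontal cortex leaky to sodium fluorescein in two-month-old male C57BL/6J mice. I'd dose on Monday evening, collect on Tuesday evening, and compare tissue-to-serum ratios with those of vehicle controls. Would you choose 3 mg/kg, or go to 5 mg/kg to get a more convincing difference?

Your signal comes from dye crossing the barrier in mice that survive until collection. One injection may admit too little at 3 mg/kg and kill at 5 mg/kg. Giving 2 mg/kg intraperitoneally on both Monday and Tuesday evenings produces leak on Wednesday, apparently with little mortality. Since labs report different outcomes, first try this beside your single 3 mg/kg dose in a few mice, with matched controls and approved humane endpoints. Stick with Monday alone if it gives distinct, survivable leak. If only the two-dose schedule does, switch to that.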